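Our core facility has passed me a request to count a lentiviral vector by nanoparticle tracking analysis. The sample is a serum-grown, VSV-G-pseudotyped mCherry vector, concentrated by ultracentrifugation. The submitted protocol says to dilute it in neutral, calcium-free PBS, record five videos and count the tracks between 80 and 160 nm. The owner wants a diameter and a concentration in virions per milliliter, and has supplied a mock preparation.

A tracking instrument sees anything that diffuses as one body as one particle, however many virions it contains. That matters because this vector can self-aggregate when serum is scarce, and the clusters survive dilution. The proposed window would exclude them and undercount virions.

I will first record unfiltered vector with the size window open. Clusters that appear near 400-500 nm by DLS may be less prominent here, since tracking counts objects while DLS weights them by brightness.

Next I will mix several vector dilutions with up to 10% serum below pH 7.4. As serum per virion rises, large tracks should give way to small ones. Serum brings particles of its own, so every condition needs a matching mock, recorded with identical camera settings. If that background swamps the count, I will follow dispersal by DLS instead.

Finally, I will compare p24 before and after 0.2 µm filtration of spare aliquots, expecting dispersed vector to pass and clusters to be held back. The evidence for tracking is indirect, so until these checks agree I will report objects per milliliter.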